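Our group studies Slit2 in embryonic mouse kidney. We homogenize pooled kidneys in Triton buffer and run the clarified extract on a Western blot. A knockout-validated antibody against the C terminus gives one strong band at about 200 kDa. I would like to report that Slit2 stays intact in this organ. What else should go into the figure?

Add evidence that you could recover fragments, since that lone band cannot establish intactness. In fly embryos, Slit's C-terminal piece may be obvious around 80 kDa without collagenase, or scarcely visible until collagenase exposes it around 40 kDa. Labs differ, nobody knows why, and mouse kidney needs its own check. Examine those regions and the predicted mouse size, then use an N-terminal antibody, because either fragment indicates cutting. Before invoking absent cleavage or degradation, blot the dissociation medium and SDS-solubilized pellet. Compare collagenase-treated and untreated cells too: a digestion-dependent fragment would suggest matrix retention.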